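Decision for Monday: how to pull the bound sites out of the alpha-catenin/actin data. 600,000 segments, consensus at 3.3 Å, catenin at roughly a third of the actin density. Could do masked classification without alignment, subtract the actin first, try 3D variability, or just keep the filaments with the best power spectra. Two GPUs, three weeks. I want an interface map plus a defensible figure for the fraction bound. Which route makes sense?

I'd use masked classification without alignment, on a single binding site. Your 3.3 Å consensus already supplies good angles, and it's cheap enough to repeat on two GPUs. One-third density suggests something like 200,000 bound sites before expansion, which should be plenty.

First make sure each site is counted once. If segments were extracted several subunits apart, symmetry expand by that number. If they're one rise apart, skip expansion. Recentre on a central site, re-extract in a small box at about 3 Å per pixel, and use a soft mask covering one catenin and its contacts on both actin subunits. In RELION, try four to six classes with T values of 4, 20 and 40 on a subset, then run the full set. Unbin the bound classes and refine locally with actin included, keeping each filament within one half-set.

If classes split on actin features or defocus, subtract the actin and repeat, returning to the original particles for refinement. Save 3D variability for flexibility within the bound class. I'd skip selection by power spectra, since it biases the fraction and discards good sites.

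For the fraction, count bound sites over all sites in good actin segments, and report the range across seeds, masks and T values, with ambiguous classes listed separately. Reconstruct the empty class to confirm that it's really empty. Then reconstruct known mixtures of bound and empty particles and see which matches the consensus catenin-to-actin ratio, using unsharpened maps filtered to about 8 Å. Call the result ordered occupancy in the analysed filaments, since mobile catenin is missed and picking may favour decorated stretches.

Allow a week for classification, one for refinement and one for controls. Early on, plot the assignments back onto the micrographs. Alpha-catenin binds cooperatively, so you should see runs of bound sites, and the long runs are your best fallback for the map if single sites separate poorly.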